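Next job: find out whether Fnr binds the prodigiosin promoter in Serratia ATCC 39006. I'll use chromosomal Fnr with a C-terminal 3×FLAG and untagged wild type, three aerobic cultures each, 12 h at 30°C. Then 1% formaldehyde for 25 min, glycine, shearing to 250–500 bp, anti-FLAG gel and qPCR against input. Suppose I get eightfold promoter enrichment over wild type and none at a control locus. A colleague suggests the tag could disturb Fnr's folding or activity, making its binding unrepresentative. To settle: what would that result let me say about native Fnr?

The obvious reading is that Fnr occupies the prodigiosin promoter in these cells. To undo that, the tag would have to create promoter-specific binding that native Fnr lacks. A small tag near the C-terminal DNA-binding domain could weaken binding or activation, but that would tend to cost me signal. General stickiness should also enrich the control locus, and background capture by the gel is covered by untagged wild type. Chromosomal expression makes overproduction unlikely too. The obvious reading holds: eightfold, locus-specific enrichment is good evidence that native Fnr associates with this promoter region, to within a few hundred base pairs, under these growth conditions.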